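A process can begin perfectly and still not finish, so evidence taken partway through flatters it. Two things in my reading show this.

Fibroblasts lacking the mitochondrial protein Mff induce interferon poorly. Putting Mff back stably can restore the protein and mitochondrial division without restoring interferon, probably because excess phosphorylation steers it away from antiviral signalling.

LOVTRAP parks a protein on mitochondria and frees it in blue light. The sensor resets promptly in darkness, yet the cargo can stay loose, probably in part because the anchor clumps. In both cases, the reassuring observation omits something the outcome requires.

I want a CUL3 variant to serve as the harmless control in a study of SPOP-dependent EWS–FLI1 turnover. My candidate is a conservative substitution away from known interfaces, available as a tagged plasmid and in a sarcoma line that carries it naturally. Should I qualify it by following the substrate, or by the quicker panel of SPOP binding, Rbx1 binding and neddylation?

That panel stops short of the outcome too. An assembled ligase is my restored Mff or reset sensor, and degradation is my interferon or recapture, though the mechanisms differ. I could end up using a crippled enzyme to define normal.

Mild chemistry and location won't protect me. CUL3 E358Q passes the whole panel yet fails to lower EWS–FLI1, apparently by weakening SPOP's hold on it. That is only one variant, but a control must be dependable, so I'll follow the substrate.

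I'll compare its abundance with vector, wild type and candidate at matched, nonsaturating expression. Then I'll briefly inhibit the proteasome to equalise inputs and measure substrate recovered per SPOP pulled down. Finally, I'll deplete CUL3 and SPOP separately in the carrier and several wild-type lines, accepting the candidate only if turnover and binding look normal and EWS–FLI1 rises in the carrier too.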